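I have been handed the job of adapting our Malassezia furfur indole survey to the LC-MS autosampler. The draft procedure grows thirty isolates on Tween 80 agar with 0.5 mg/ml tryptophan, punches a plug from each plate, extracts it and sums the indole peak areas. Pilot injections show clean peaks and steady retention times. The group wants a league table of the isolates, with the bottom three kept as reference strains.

The chromatography looks fine, but I need to think about what goes into the vial. A mass spectrometer only sees what the yeast made, and this agar at this dose can make an able strain seem feeble. Output hinges on the strain and its carbon and inorganic sulfur sources, so merely withholding other nitrogen will not do.

I will switch to peptone-free mDixon, in which indole formation is chemically established. Each litre takes 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40 and 2 ml glycerol, plus 20 g agar. I will sample 0, 0.1, 0.25 and 0.5 mg/ml tryptophan plates after four and eight days at 30 °C, extracting sterile plates for background. Plugs must include both colony and agar, as pigment ends up in each.

Bottom-ranked isolates will be regrown for about ten days on glucose minimal agar with lipids and sulfate. Reference status requires comparable growth, little colour and low target peaks on both. The evidence on media is slim and mostly visual, so I will run some Tween 80 plugs alongside.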